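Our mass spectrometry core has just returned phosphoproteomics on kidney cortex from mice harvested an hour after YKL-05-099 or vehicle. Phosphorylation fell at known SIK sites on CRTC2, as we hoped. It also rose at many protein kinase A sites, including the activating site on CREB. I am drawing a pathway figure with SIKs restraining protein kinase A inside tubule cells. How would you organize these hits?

Sort them by whether they need a circulating hormone. This drug can elevate parathyroid hormone (PTH), which activates renal protein kinase A, so your arrow may run through another organ. Reports conflict, so assay PTH and FGF23 yourself between 30 minutes and 24 hours, covering hours one to three. Repeat the phosphoproteomics with vehicles, separately timed PTH, and a structurally distinct inhibitor that leaves PTH unchanged, perhaps SK-124. Verify that it lowers CRTC2 phosphorylation. Changes common to both drugs are probably on-target, while those shared only by YKL-05-099 and PTH are probably hormonal.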